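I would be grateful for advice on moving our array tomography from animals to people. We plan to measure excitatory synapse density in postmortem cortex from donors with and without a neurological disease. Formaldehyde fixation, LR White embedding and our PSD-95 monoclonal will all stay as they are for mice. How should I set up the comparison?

Most people would run the mouse protocol and start counting, but matching the processing does not guarantee matching labeling. Clone K28/43 works in mouse and surgical cortex yet yields no specific signal in autopsy cortex, which mimics near-total synapse loss. The cause is unknown.

Whichever clone you have, begin with a pilot. Put donor and known-good mouse ribbons, cut at 70 nm, through one staining run with your monoclonal, an independent PSD-95 antibody and anti-synapsin. Credible puncta border synapsin and usually appear in two or more consecutive sections. Disregard lipofuscin and nuclear signal.

Keep your monoclonal if the two PSD-95 antibodies mark the same synapses in both tissues. Should both fail, investigate preservation and processing before interpreting anything.

If yours alone fails, request its sibling clones, even archived ones, and try them directly on donor sections, since blots are a poor guide. For K28/43, the working replacements are K28/37, K28/74 and K28/77. Settle on a single clone that passes, and stain the whole cohort with it.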